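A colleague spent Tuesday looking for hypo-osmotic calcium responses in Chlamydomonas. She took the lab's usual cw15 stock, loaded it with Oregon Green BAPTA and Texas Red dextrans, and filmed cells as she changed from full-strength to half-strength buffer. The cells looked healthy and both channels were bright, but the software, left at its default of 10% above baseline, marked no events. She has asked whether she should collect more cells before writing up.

The cw15 stock is wall-deficient, and such strains may give no Ca²⁺ spikes even under a hypo-osmotic shock that sets off most walled cells. It is tempting to regard an unconfined cell as the more delicate sensor, but that does not hold for dilution, although it can for salt. More recordings of the same kind are unlikely to help. Her mild stimulus and high cutoff could each have produced a blank as well, so she should repeat the work as follows.

1. She should obtain a walled wild type and image cw15 in parallel. The comparison matters because the strain effect is thinly documented and has not been proved to arise from the wall itself.
2. After biolistic loading, she should allow two hours for recovery and use only motile cells.
3. Attached cells should sit in a 3 ml/min flow of 5 mM HEPES, pH 7.4, with 1 mM KCl and roughly 300 µM free Ca²⁺. Raising calcium to 10 mM would create spikes without any shock.
4. The stimulus should be a sudden change to deionized water supplemented with 50 µM CaCl₂, filmed at 3-5 frames per second.
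5. Each green/red trace needs light Savitzky-Golay smoothing (window 5, order 2) and division by an asymmetric least squares baseline. Flagella spike on their own and need separate traces.
6. An event should mean at least two successive values above 1.03, with unshocked cells showing the false-positive rate. Her present cutoff lies above the average spike of about 6%.
7. She should look for about four two-second, spatially uniform spikes in the first minute, starting roughly a quarter of a minute in. Chelating external Ca²⁺ with EGTA or adding 10 µM ruthenium red should all but eliminate them.

If cw15 remains silent, 120 mM NaCl will test whether its indicator works. Even then, no responders among n cells only puts the 95% ceiling near 3/n, so her write-up should allow for a responsive minority.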